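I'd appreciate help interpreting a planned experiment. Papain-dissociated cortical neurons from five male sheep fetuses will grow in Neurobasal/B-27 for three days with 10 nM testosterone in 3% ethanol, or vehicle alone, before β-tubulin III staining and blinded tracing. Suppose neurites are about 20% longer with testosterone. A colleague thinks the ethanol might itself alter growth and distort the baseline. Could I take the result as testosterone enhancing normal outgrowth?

Ethanol carries testosterone into the medium, but it also acts on neuronal membranes, NMDA and GABA-A receptors, and adhesion-dependent growth. At 3% by volume it is roughly 500 mM, about thirty times a 0.08% blood alcohol level. Even with some evaporation, three days of that is likely to alter outgrowth substantially and kill some neurons.

So no, you could not call this enhancement of normal outgrowth. The matched vehicle lets you attribute the 20% difference to testosterone, but only in heavily ethanol-stressed cells. The hormone might be protecting against injury or changing which neurons survive to be traced, and blinding cannot separate those effects from growth promotion.

Fortunately, 10 nM testosterone needs almost no solvent. Dilute a 100 µM ethanol stock 1:10,000 to give 0.01% ethanol, include matched vehicle and untreated wells, count surviving neurons, and compare within each of the five fetuses. If 3% actually describes a working stock that you then dilute a hundredfold or more, the concern disappears and your interpretation is reasonable.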